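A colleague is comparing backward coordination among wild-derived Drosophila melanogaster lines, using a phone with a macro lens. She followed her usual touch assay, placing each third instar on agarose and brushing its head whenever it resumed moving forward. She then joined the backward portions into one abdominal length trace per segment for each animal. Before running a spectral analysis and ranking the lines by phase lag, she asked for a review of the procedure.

Refilm the larvae with a single strand teased from dental floss tied around the thorax and left in place. This steady constriction elicits 3–10 successive backward waves with nobody touching the animal. A brush stroke is only a passing stimulus, and joining brief retreats does not create a continuous rhythm. The dominant frequency would partly reflect where the clips were cut.

Working under a dissecting microscope, seat an overhand loop ahead of the first abdominal denticle band, close it until the body is indented but uncut, and clip the ends. Analyze each unbroken, straight bout of three or more waves separately, and watch for left-right asymmetry, which is common in reverse.

The tie is reasonable for a coordination question because the resulting abdominal phase lags show no detectable departure from backward waves in the isolated nervous system. Support is modest and the response rate is unknown, so try a few larvae from every line first. Present the ranking as one of constriction-induced crawling. It cannot tell you how often each line naturally reverses or how its thorax moves.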